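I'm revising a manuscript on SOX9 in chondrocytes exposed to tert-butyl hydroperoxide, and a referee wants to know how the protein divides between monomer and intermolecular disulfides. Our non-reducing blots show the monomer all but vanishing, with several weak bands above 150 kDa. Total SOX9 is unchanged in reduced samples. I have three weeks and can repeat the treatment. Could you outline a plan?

Band intensity reflects antibody binding, and oxidation can reversibly suppress binding without moving the protein. Your nearly blank monomer position could therefore contain most of the SOX9. The reduced samples show that it survived, but cannot reveal what size it had been.

Spend the time on a diagonal gel. Repeat the exposure, apply 100 mM N-ethylmaleimide for five minutes, and lyse. Load paired non-reducing lanes for each condition, with ladder mixed in. Transfer one directly to obtain L, the fractional monomer loss. Cut out its partner and reduce the already separated proteins, trying 500 mM DTT at 65 °C for 15 minutes and optimizing until no more signal returns. Run that strip crosswise into a second gel beneath reducing buffer, then probe.

Compare the monomer spot on the diagonal, D, with the combined complex-derived spots in the same row, C, on one unsaturated scale. Give the referee C/(C + D) as a semiquantitative complex fraction. Subtracting it from L roughly estimates concealed monomer, assuming control SOX9 was fully visible monomer. This will not identify the modification responsible.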